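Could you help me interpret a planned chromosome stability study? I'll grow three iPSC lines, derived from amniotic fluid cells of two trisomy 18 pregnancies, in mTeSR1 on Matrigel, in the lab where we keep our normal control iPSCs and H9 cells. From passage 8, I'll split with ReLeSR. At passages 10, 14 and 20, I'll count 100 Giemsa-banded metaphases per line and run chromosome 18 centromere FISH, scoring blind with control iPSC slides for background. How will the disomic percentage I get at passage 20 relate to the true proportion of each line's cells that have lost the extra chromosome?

Let's start with what these assays were built for: clinical samples from one person, cultured briefly, with dividing cells that represent the rest. We need to see whether long-term iPSC cultures keep those properties.

First, we assume every cell belongs to the donor. A stray H9 or control cell would score as disomic by both methods. Roughly, one intruder per thousand cells, with a twofold advantage per passage, would reach 80% over twelve passages, whereas a 20% advantage would bring it to only 1%. But this needs an actual transfer, and sharing a lab doesn't make that likely with separate handling. Real chromosome loss recurs as the cells divide, and those cells would enjoy a similar advantage. So we should expect disomic cells to be the line's own, especially if they appear independently in several lines.

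Second, we assume the scored cells are representative. Metaphases favour faster dividers, but undifferentiated iPSCs nearly all cycle, so that bias should be modest, and interphase FISH checks it. Overlapping FISH signals can make three centromeres look like two, typically in a few percent of nuclei. Disomic control slides don't measure that error directly, but the banded metaphases provide a cross-check. It matters mainly when disomy is rare.

Third, ReLeSR preferentially releases undifferentiated cells, so it could enrich disomic cells if trisomic ones differentiate more readily. That changes the culture's real composition, which we would still count correctly.

So we should expect the passage 20 percentage to approximate the true proportion, within roughly ten percentage points near 50% for 100 metaphases. It includes all descendants of cells that lost the chromosome, so it isn't a loss rate. If a line turns substantially disomic, an STR match to its donor will confirm its identity.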